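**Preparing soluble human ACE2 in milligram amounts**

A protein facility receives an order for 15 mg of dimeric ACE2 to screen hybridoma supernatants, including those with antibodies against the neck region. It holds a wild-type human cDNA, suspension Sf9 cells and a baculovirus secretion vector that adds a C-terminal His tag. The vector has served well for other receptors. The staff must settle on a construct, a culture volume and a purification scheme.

The decisive choice is to introduce T371W. ACE2 is a zinc carboxypeptidase, and the unaltered ectodomain can remove its own C-terminal tag during culture. It is secreted normally yet binds nickel poorly, and inhibitors at harvest arrive too late. Tryptophan at position 371 obstructs the substrate pocket while sparing dimerization and binding elsewhere. With yields near 10 mg/L, two liters should fill this order.

The alternatives suit other purposes. For active enzyme, keep wild type, add 1 mM EDTA at infection and accept 1 mg/L or less. Activity returns when the EDTA is diluted out and the assay contains 10 µM zinc chloride. Residues 19–615 also purify with a C-terminal tag, but lack the neck required here.

1. Assemble a melittin signal peptide, residues 19–740 carrying T371W, a TEV site, a short spacer and His10, in that order.
2. Blot medium from a pilot culture with anti-ACE2 and anti-His antibodies. If only the His signal is weak, the tag is being lost. If both are weak, investigate expression.
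3. Infect Sf9 cells at 2 million/mL with about 20 mL of P2 baculovirus per liter. Leave out EDTA, which would lower the yield at least tenfold.
4. Harvest at 96 hours, or when tagged protein peaked in the pilot, and filter the supernatant.
5. Load EDTA-resistant nickel resin and wash with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole. Raise imidazole to 300 mM to elute.
6. Confirm a dimer of roughly 160–175 kDa by gel filtration with light scattering.
7. Measure activity beside wild type using a fluorogenic substrate, because the mutant retains a little. If it will also serve as an assay standard, verify equal antibody recognition.

The expected yields apply to one design in Sf9 cells at 96 hours, and the extent of trimming is unmapped. Repeat the paired blots whenever the host, linker or harvest time changes.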